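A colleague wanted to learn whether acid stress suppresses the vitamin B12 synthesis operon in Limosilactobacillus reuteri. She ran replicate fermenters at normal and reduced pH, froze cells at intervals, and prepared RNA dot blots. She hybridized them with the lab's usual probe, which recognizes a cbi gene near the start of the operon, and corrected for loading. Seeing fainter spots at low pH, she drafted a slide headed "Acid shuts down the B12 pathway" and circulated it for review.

Measure every gene in the operon across the stored time points, and assay B12 per cell in the same material, before using that heading. For an operon this long, RNA-seq with counts for each gene is more practical than further blots.

A probe reports the abundance of the stretch of RNA it binds. Genes farther along might be transcribed from internal promoters, or their RNA might survive longer, so they could remain steady or increase while this spot fades. Repeating the blot would only strengthen the finding for the probed gene.

Label the genes by function and plot each one's log2 acid-to-control ratio against time, with confidence intervals. Avoid summing counts over the operon, which could hide opposing changes. Test whether the pH effect differs between genes directly, since comparing their separate p-values cannot settle that. Then set the curves beside B12 content, allowing for the vitamin to lag.

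If the genes decline together, the slide can say that acid lowers expression of the operon. If they split, show which ones accompany the vitamin. Meanwhile, put the probed gene's name in the heading and mark the rest as unmeasured.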